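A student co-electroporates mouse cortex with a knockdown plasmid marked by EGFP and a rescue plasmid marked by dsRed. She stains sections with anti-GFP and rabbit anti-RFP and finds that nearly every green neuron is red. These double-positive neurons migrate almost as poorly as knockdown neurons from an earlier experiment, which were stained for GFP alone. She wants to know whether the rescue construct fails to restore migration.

**Can she conclude that rescue failed?**

She cannot yet. Some rabbit anti-RFP antibodies also bind EGFP, so her double-positive group could include many neurons lacking the rescue plasmid, masking a real benefit.

**Would finding red-only neurons settle this?**

No. Neurons expressing only dsRed look red-only whether or not the antibody binds EGFP.

**What should she do before comparing migration?**

She should stain knockdown-only sections identically, including anti-RFP. If their green neurons turn red, she must identify rescue-expressing neurons again, using a validated antibody or native dsRed, and then repeat the comparison.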